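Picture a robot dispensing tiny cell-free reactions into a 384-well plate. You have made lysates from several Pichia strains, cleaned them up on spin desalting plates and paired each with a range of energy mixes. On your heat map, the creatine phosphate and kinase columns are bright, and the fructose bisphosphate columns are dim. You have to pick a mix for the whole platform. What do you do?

You remake the lysates and skip the desalting plate. Every well shared that step, and it probably removed small molecules needed for glycolysis. Fructose bisphosphate needs that pathway, whereas creatine phosphate comes with its own kinase. In crude Pichia lysate, your loser can win by roughly twofold. Could you just dispense NAD and phosphate? That doesn't seem to rescue it, and NAD can make crude lysate worse. Now, the evidence is limited, so run both sources in crude and desalted portions, with one reporter and no-template wells, and then choose.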